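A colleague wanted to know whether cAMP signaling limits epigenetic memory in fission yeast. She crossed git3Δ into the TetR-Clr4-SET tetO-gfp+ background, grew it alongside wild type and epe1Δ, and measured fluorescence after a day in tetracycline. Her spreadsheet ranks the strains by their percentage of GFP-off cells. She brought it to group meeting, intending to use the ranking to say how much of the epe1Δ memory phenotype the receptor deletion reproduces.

The ranking cannot yet be interpreted, because it assumes that all three strains began equally silenced. Wild type and epe1Δ start off, but git3Δ is already defective at this reporter before tetracycline, even though it lowers Epe1 and increases spreading at a native boundary. Low glucose also weakens the starting state. A bright cell at the endpoint may never have been silent. The cause is unknown, the evidence is limited, and the following precautions are reasoned rather than validated.

Above all, she should run untreated cultures. She should fix the off gate at the 99th percentile of cells lacking GFP, then compare each full distribution with silenced wild type and an unsilenced control.

For strains whose baselines match, retention is the final off fraction divided by the initial off fraction, compared by doublings as well as hours. For a shifted strain, she should report an initial silencing defect and leave inheritance unresolved. The ratio cannot repair different starting chromatin, and it becomes unstable when few cells start off. Late dark cells from that strain should not be sequenced as a memory population.

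If git3Δ has a distinct off population, she could sort it before release, check H3K9 methylation by ChIP, and follow it with and without tetracycline. Her conclusions would cover that subset alone.

To test Epe1 function separately, she should assay ade6+ just outside the mating-type boundary by colony color and RT-qPCR. There git3Δ should increase silencing, though less than epe1Δ. If the effect runs through Epe1, the double mutant should resemble epe1Δ, and activating Pka1 with cgs1Δ should raise Epe1 and reduce spreading in git3Δ. She must measure Epe1 protein, since its mRNA would miss the change in translation.

Boundary spreading would not prove inheritance, and a poor baseline would not show that memory is absent.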